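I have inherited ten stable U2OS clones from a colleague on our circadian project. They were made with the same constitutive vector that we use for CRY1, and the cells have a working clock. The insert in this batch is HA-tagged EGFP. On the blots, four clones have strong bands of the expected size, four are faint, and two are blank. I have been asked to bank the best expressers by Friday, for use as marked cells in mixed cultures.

Can I simply take the strongest bands? I would hesitate if these were our CRY1 clones. Sustained CRY1 expression turns down the endogenous gene and the PER partners that shield the protein from degradation. Total CRY1 can then sit below the parental level in a clone that represses its targets well, so I would have to keep the faint clones and measure DBP mRNA.

But this insert is EGFP. It regulates neither its own transcription nor a stabilizing partner, and there is no endogenous copy to suppress. Sharing a vector and a host with the CRY1 lines does not put it in their feedback loop. A stronger band just means more marker, which is what we need.

I will check the loading and make sure the exposure is not saturated, then rank the clones by normalized band intensity. The blank and faint ones can go. I will look at the four strong clones under the microscope for uniform fluorescence and healthy growth, and freeze those that pass.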